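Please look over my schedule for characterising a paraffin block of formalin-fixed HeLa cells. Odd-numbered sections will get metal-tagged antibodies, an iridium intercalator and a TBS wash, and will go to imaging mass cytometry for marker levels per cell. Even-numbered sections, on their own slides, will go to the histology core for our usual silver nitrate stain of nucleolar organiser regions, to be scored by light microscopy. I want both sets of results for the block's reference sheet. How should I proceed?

Go ahead with both stains as scheduled. The trouble with these metals arises when one pellet section receives an iridium intercalator, a TBS wash and then silver nitrate. That gives flakes containing both metals, which confound the silver image and show up in the iridium channel.

In your schedule, the silver goes on different slides. The sections bound for mass cytometry never meet it, so they cannot form mixed flakes, however those deposits originate. Cutting both sets from one block makes no difference, because staining comes after sectioning. You need no extra wash comparison and no substitute nuclear stain.

Process the odd-numbered sections with your normal iridium protocol. For cell boundaries, choose well-stained cytoplasmic and membrane channels, map each one's 0.5th to 99.5th percentile range onto 0–1, and take their mean. Segment with that image and iridium, then extract the marker levels.

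Have the core stain and score the even-numbered sections with its routine controls, and put both sets of results on the reference sheet.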